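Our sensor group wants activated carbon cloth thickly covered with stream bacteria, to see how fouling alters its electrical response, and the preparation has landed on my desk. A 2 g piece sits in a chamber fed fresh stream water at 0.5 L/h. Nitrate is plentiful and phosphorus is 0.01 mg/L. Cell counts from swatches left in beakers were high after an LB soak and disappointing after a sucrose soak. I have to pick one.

Sucrose is the one to try, at 24 mg per gram of cloth. Phosphorus delivered equals concentration × flow × time ÷ mass, so 0.01 × 0.5 × 192 ÷ 2 gives 0.48 mg/g over eight days. That exceeds the roughly 0.26 mg/g required, and nitrogen is ample. Beakers starve sugar-fed cells of minerals that my chamber will keep replacing. On granules, retained sucrose can give several times LB's coverage, cresting briefly near day eight. I cannot assume cloth behaves identically, so I will count an LB piece under the same flow then.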